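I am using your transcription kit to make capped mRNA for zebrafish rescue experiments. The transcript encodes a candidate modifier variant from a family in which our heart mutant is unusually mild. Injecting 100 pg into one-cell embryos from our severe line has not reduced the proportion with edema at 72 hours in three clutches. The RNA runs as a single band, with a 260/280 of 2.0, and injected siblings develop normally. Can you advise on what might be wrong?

My first suspicion is timing. Injected mRNA is largely gone within a day or two, so the protein may not last until the heart needs it. The most useful control is wild-type mRNA for the mutated heart gene. Rescue would show that early expression can work and point towards your modifier construct or dose. If it fails too, try a Tol2 transgene, using myl7 for myocardial expression.

Next, check translation, since a clean band and 260/280 say nothing about capping or tailing. Confirm that the template has a Kozak sequence and an SV40 polyadenylation signal or encoded tail, and otherwise tail the RNA enzymatically. Make GFP mRNA alongside to test the kit, and follow a tagged version of your protein at 6, 24 and 48 hours. As 100 pg is tolerated, try 200 and 400 pg, with the reference allele for comparison.

Edema alone could also hide partial rescue, especially if the mild family still develops it. Score severity and heart function blind at 48 and 72 hours, then genotype.

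Finally, the variant may reduce function, in which case adding it won't mimic the mild family, or it may simply be linked to the real modifier. Knocking out the candidate in the severe line tests the former, and knocking in the variant is the decisive test.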